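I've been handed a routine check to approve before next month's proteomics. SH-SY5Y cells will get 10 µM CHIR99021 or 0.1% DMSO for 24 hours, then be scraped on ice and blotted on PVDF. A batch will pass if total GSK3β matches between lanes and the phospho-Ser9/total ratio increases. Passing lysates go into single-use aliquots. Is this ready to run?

Both criteria lean on one reference, and it's the molecule being drugged. If treatment pulls a reference down, a flat signal divided by it goes up. Urine analysts meet this when volunteers drink heavily: the urine's overall concentration drops, and signals that don't dilute appear to surge after correction.

For me, that would mean responsive batches failing the first criterion, while the second could be met through loss of GSK3β alone. The two would pull against each other.

And CHIR99021 is known to lower total GSK3β in this line at this dose and time. So, not ready. I'll judge loading by GAPDH, and normalise β-catenin, phospho-Ser9 and total GSK3β to it individually. Passing will require comparable loading and a β-catenin increase beyond vehicle scatter, with the limit taken from several pilots, ideally confirmed by AXIN2 induction. Phospho-Ser9 gets recorded only, since the drug doesn't need it to act. I'll add the sentence "Total GSK3β may fall, and this is acceptable."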